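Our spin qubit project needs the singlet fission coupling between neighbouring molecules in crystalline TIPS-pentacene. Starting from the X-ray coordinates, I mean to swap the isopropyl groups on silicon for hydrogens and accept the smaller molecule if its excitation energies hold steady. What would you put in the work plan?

Compare the trimmed pair's coupling directly with the intact pair's, using identical core positions, monomer preparation and theory. Steady energies can mislead: phenylethyl perylenediimide, slipped 3.2 Å lengthwise and 0.4 Å sideways, keeps nearly the same excitation energies with hydrogen caps yet loses about 40% of its computed coupling. I can't say that pentacenes follow suit, but your test would miss it if they did. Should the couplings disagree beyond your needs, try ethyls on silicon, then restore the isopropyls. Use the smallest model that reproduces the intact value.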